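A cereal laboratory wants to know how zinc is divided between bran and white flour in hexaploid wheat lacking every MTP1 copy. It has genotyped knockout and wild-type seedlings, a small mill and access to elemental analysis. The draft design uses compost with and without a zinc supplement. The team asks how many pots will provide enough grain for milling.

Harvest equals pots multiplied by grain per pot, and grain requires fertile flowers. Knockout nodes let surplus zinc through, so unamended compost already sterilises anthers and carpels. Expected harvest is therefore zero in both treatments at any replication. Halving soil zinc still leaves zero.

It follows that milling depends on a far lower baseline. Rinse seedling roots clean, transfer to 1:1 sand and perlite by volume, and supply full nutrients with zinc at 0.005 µM thrice weekly until ripe. Evidence is limited and intermediate doses are untested, so pilot rising doses, then calculate pot numbers from those yields.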